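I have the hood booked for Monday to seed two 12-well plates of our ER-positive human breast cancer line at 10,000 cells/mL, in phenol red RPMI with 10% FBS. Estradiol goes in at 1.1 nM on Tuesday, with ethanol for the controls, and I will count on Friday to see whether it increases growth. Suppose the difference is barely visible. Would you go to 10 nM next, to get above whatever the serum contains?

Keep 1.1 nM, and add Wednesday and Thursday to your hood booking. Cells like yours release something into unchanged medium that raises baseline growth and dampens the estradiol response. A higher dose does not overcome this, and a small difference would not prove that serum estrogen is saturating. Removing the old medium increases the response. On Tuesday, Wednesday and Thursday, aspirate every well completely and refill with fresh medium containing estradiol or ethanol. Expect slower control growth, and on Friday express the estradiol counts relative to the ethanol wells that received those same changes.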